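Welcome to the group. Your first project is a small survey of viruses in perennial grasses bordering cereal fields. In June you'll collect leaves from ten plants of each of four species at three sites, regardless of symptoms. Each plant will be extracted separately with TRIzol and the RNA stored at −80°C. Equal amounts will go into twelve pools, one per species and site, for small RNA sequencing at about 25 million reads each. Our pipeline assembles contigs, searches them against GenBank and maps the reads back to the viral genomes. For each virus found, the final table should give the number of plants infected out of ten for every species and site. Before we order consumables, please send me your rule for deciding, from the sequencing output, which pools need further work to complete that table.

We need counts of plants, and a pool can't tell us whether one plant or all ten carried a virus. Read abundance won't help, because it also depends on titre and on the host's silencing response. So positive pools have to be opened up by RT-PCR on the stored individual RNAs. The tempting rule is to stop there and enter zero for everything else.

Let's ask which entries could then be wrong. A few reads misassigned between libraries might make a pool look positive, but the individual tests would correct that. A virus too divergent for our GenBank search could be missed altogether, but our table only covers viruses found. Sampling regardless of symptoms protects us from favouring sick plants. That leaves the zeros, which nobody would ever have checked.

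Each zero assumes that sequencing would detect one infected plant among ten. Our 25 million reads sound ample, but most will come from the host, and each plant contributes only about 2.5 million. A low-titre or phloem-limited virus, such as a barley yellow dwarf virus, may yield too few small RNAs to assemble. Mapping every pool against every virus found improves matters, but sparse reads can still be indistinguishable from background. Since small RNA yield can differ among hosts, missed infections could even look like host specificity. We don't know that this will happen, but we have no measured detection limit that excludes it.

The cheap comparison is to run RT-PCR on the pools that sequencing calls negative. We need the primers anyway, and it costs at most eleven more pool tests per virus, against 120 tests for screening every plant.

So our rule is that sequencing chooses the viruses to test for, but clears no pool by itself. For every virus found anywhere, we test all twelve pools by RT-PCR, using primers in conserved regions. We then test all ten plants from any pool positive by either method, and enter zero directly only when both are negative. Before trusting those zeros, we confirm that each assay detects a weakly positive plant's RNA mixed with nine parts negative RNA. I'm confident enough in this plan to order on that basis.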